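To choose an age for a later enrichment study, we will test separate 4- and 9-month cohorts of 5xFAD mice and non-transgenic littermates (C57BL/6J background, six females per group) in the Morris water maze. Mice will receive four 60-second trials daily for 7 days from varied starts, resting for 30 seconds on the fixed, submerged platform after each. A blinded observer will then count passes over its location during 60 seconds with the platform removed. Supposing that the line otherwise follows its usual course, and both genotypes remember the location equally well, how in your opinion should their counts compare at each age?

The water maze was developed for healthy rats, and crossings measure memory only if the animals can see distant cues and cover similar distances while searching. Vision is a fair concern in 5xFAD mice because the original mixed B6/SJL stock carries a retinal degeneration allele. That allele comes from SJL, however, and these pigmented C57BL/6J mice should see large room cues adequately at both ages.

Swimming ability needs more thought. With equally accurate searching, crossings in a fixed minute scale roughly with speed, so a slow mouse can appear forgetful. The line does develop spinal pathology and motor impairment, but this is negligible at 4 months, begins to emerge at around 9 months, and seriously affects swimming mainly from about 12 months. Disease also tends to progress somewhat more slowly on C57BL/6J. As a rough illustration, a 10% slowing would turn four crossings into 3.6, well within the scatter among six mice. Halving the count would require something approaching half the speed, which is unlikely at these ages.

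Given equal memory, transgenic mice and their littermates should therefore make about the same number of crossings at both 4 and 9 months. Any motor-related shortfall in the older transgenics should be too small to resolve, and swim speed from the probe recording would confirm this. Motor impairment would deserve more weight if the enrichment study pushed testing to a year or beyond.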